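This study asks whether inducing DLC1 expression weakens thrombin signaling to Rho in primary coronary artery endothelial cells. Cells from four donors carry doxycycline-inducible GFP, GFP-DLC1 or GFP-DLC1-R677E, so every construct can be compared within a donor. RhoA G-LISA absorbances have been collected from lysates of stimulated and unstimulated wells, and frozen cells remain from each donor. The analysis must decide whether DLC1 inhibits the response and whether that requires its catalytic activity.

The primary endpoint will be Rho activation at the basal membrane, which DLC1 can block without reducing total RhoA-GTP. G-LISA averages over whole cells and probably dilutes this effect. That has not been tested directly, so we will compare both readouts within donors and blot total RhoA.

Induced cells expressing low levels of the active-Rho relocation sensor dT-2xrGBD will be plated at uniform density on fibronectin-coated glass. Total internal reflection fluorescence images will be acquired at constant angle and focus every 10 seconds, covering 3 minutes before and 12 minutes after thrombin. A pilot will determine cell numbers, because the effect size is poorly established.

Each cell's score will be its background-corrected mean footprint intensity at 2 minutes divided by its prestimulus mean. Scores will be averaged by donor and construct for paired comparisons. Vehicle, an inert membrane marker and footprint tracking will control for shape changes.

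A response suppressed relative to both GFP and R677E will indicate GAP-dependent inhibition. Unchanged G-LISA values will then support a local effect.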